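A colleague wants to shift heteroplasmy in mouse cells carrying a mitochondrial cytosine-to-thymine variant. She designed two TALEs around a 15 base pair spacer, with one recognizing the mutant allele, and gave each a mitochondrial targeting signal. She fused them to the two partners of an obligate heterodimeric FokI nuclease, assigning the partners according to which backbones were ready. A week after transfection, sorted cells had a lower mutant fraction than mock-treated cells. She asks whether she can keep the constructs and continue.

Most people would keep the working pair, repeat the transfection and check that the cells recover their mitochondrial DNA. That is the right course here.

Assigning domains by convenience is a problem when paired TALEs carry the halves of a cytosine deaminase split at G1333. Such an editor must change a base on one particular strand, and the placement of its halves influences which strand it edits. For a roughly central cytosine, the C-terminal half should go on the TALE recognizing the opposite strand, with the N-terminal half on its partner.

Her TALEs, however, carry FokI. The paired nuclease domains cut both strands, and the broken genome is degraded. Selectivity comes from the TALE that recognizes the mutant allele. There is no target cytosine to deaminate, so she has no reason to rebuild the pair to favour a strand.

She should proceed with her constructs, measuring heteroplasmy in independent transfections alongside mock-treated controls. She should also follow mitochondrial copy number, to confirm that the remaining genomes repopulate the cells and that the shift persists.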